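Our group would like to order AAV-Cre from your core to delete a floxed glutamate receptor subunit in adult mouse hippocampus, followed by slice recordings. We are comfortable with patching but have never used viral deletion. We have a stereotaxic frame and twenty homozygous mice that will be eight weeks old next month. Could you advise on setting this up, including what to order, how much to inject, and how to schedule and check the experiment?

I would order AAV9-hSyn-Cre-GFP and a matched GFP-only control, inject dorsal CA1 at eight to nine weeks, and record three to four weeks later. A CaMKII promoter is better if you want to favor excitatory neurons, and AAV5 is a good alternative capsid. Avoid AV1-type capsids (AAV1) if presynaptic versus postsynaptic deletion matters, because they can carry Cre across synapses. Store small aliquots at minus 80 °C, and confirm now that your animal and biosafety approvals cover the work.

Start with 300 nL per site at about 1 × 10^12 vg/mL, delivered at 100 nL/min through a glass pipette or fine needle, and wait five to ten minutes before withdrawing. You will need a microinjection pump for your frame. Typical coordinates are 2.0 mm posterior to bregma, 1.5 mm lateral and 1.4 to 1.5 mm below the skull surface. Practice with dye in spare mice first.

Use four of your mice for a pilot, comparing that titer with threefold and tenfold dilutions across hemispheres, since excess Cre is toxic. At three weeks, check spread, cell layer health and receptor loss. Then inject the other sixteen in batches of three or four a week, so that every mouse is recorded at a similar interval.

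For synaptic currents, aim for mosaic expression and compare green cells with untransduced neighbors under the same stimulation. For field recordings or LTP across a population, use dense expression, with Cre in one hemisphere and control virus in the other, alternating sides.

GFP shows transduction, but the protein can linger, so confirm loss functionally. Depending on the subunit, that could mean absent NMDA currents for GluN1, inward rectification for GluA2 with spermine in the pipette, or reduced ifenprodil sensitivity for GluN2B. Fix the recorded slices to verify placement, and immunostain if you have a good antibody. If loss is partial, wait another week or two before raising the dose.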